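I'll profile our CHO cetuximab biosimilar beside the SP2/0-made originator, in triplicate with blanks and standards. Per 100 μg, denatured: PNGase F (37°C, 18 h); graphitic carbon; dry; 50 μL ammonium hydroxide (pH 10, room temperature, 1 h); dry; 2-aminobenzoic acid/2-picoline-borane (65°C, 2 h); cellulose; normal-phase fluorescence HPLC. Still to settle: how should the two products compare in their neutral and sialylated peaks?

The hosts should set the main differences, provided the workup preserves them. Ammonia deserves a look because, besides opening sialic acid lactones, base can epimerize or peel reducing sugars. To alter your comparison, it would need to convert at least several percent of a major glycan. An hour at pH 10 and room temperature should fall well short of that, and any glycosylamine formed reverts during acidic labeling. Some sialic acid O-acetyl groups may be lost, so this method won't establish similarity in O-acetylation.

Graphitic carbon can retain sialylated glycans strongly enough to bias the profile if eluted with acetonitrile and water alone. The usual eluent containing about 0.1% TFA recovers them, and drying removes the acid before the ammonia step. Warm, acidic labeling can also remove some sialic acid, but two hours at 65°C is conventional. My rough expectation is a loss of a few percent, too little to erase the host differences.

Expect the products to share their main neutral Fc peaks, G0F and G1F with less G2F and Man5, although the proportions may differ. The clear differences will come mostly from the Fab site at Asn88. The originator should have substantial later-eluting neutral peaks carrying α1,3-galactose, especially G2F with two α-galactoses, which should be absent or at trace levels in CHO. Its sialylated peaks will carry mainly Neu5Gc, often with α-galactose on the other arm. Your CHO product should instead show mainly α2,3-linked Neu5Ac on mono- and disialylated G2F, with little Neu5Gc.

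The sialylated peaks therefore won't overlay, with Neu5Gc forms generally eluting later than their Neu5Ac counterparts. CHO may well have the larger sialylated fraction, since α-galactose isn't competing for the termini, but that total depends on your clone and process. Confirm overlapping peaks with α-galactosidase and sialidase digests.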